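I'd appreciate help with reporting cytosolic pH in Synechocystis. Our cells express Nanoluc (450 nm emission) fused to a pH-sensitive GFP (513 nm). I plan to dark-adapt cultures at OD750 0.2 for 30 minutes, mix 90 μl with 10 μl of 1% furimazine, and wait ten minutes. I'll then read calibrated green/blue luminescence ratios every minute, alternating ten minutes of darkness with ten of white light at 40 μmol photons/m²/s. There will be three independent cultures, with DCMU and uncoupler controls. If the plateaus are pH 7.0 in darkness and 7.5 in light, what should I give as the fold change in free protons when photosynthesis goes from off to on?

The measurement begins when furimazine enters the cell and Nanoluc oxidises it. Some substrate stays in the medium, decomposes or is used up, but this dims both colours together and cancels in the ratio while the signal remains well above background. The energy released then becomes heat, leaves as blue light, or passes to GFP, whose protonation sets the green output.

Some photons never leave the cell because pigments absorb them, and these could drive photosynthesis during nominal darkness. To matter, they would need to supply an appreciable fraction of the lamp's excitation. The lamp delivers roughly 70 million photons per second to a cell 2 μm across, of which several million are absorbed. As a rough estimate, ten thousand sensors each emitting one to ten photons per second would produce only ten thousand to a hundred thousand, and most would escape. The absorbed dose is therefore likely to be hundreds to thousands of times below the lamp's, leaving the dark state effectively dark.

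The surviving photons reach the detector slightly enriched in green, since chlorophyll preferentially removes blue. Pigment content barely changes over ten minutes, so this is a steady factor that calibration in cells accounts for. Calibration with purified protein alone could leave a modest bias, but the stated plateaus are taken here as calibrated cytosolic values.

Finally, the ratio becomes pH, which reports free proton activity. Protons bound to buffers or pumped into the thylakoid lumen are left out, as they should be for this question. At pH 7.0 the free concentration is about 100 nM, and at pH 7.5 it is about 32 nM, a factor of 10^0.5. The result to report is an approximately 3.2-fold decrease in free cytosolic protons from darkness to light, equivalent to a fall of about 68%.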